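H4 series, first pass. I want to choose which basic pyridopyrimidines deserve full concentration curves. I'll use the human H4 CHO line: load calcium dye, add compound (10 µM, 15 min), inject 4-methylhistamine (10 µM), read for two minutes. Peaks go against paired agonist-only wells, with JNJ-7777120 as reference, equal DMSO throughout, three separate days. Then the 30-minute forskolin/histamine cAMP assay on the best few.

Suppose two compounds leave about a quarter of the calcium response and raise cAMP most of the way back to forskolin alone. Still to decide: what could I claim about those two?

These assays were built around soluble, selective ligands that leave the cells and reporters alone, so it is worth asking whether your compounds behave that way. Lipophilic bases can damage cells at 10 µM, which would lower a calcium peak. However, 15 to 30 minutes is too short for growth to matter, and acute damage sufficient to remove three quarters of that response should also impair cAMP production. Your cAMP goes up, which argues strongly against toxicity.

The calcium protocol also assumes that nothing happens during preincubation. Basic heterocycles can be H4 agonists, and an agonist could desensitise the response and look like a blocker. A strong agonist would keep cAMP suppressed, though, so only weak partial agonism remains plausible.

Finally, fused heteroaromatics can interfere with fluorescence or inhibit phosphodiesterases. Either might distort one readout, but mimicking your result would probably take two substantial artefacts, one lowering calcium and another restoring cAMP. Blocking H4 explains both, against two different agonists.

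Provided JNJ-7777120 behaves as expected, you can claim that both compounds act as functional antagonists of human H4 signalling in CHO cells at 10 µM, inhibiting the calcium response by about 75% and largely reversing histamine's suppression of cAMP. Both deserve full curves. One concentration won't establish potency, selectivity or competitive binding, and compound-only wells in the follow-up, with and without forskolin, will help distinguish neutral antagonism from weak partial or inverse agonism.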